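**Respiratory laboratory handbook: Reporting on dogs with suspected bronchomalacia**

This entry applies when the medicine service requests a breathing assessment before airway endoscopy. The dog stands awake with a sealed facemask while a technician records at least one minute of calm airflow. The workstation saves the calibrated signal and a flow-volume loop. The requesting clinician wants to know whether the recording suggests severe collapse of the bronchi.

Readers customarily look for a scooped loop, but this can miss severe cases. Their long, slow finish after a fast initial exhalation holds too little volume to stand out.

1. Check the baseline, because drift accumulates during slow flow.
2. Mark five to ten steady expirations, each lasting until sustained inspiration (duration Te), because noise creates false endings.
3. Display flow against time. Divide the interval between the post-peak fall below 25% of peak flow and end-expiration by Te. This captures the tail's duration.
4. Display remaining volume against time. Express the area beneath it as a percentage of tidal volume × Te. This captures early emptying.
5. Record peak expiratory divided by peak inspiratory flow, since elevation is supportive.
6. Flag a median fraction above 0.14 or a median area of 31% or less. Examine flagged, borderline and conflicting traces for a repeating tail, because leaks and pauses can resemble one.
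7. Attach the loop, since bronchitis may scoop it.
8. Label results provisional and audit them against blinded bronchoscopy, because accuracy in mild disease, large breeds and other coughs is unknown. Normal values do not rule out collapse.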